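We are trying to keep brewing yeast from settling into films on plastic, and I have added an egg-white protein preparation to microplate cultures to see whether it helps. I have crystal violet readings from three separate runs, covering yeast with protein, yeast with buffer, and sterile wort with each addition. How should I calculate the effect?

Subtract sterile wort with buffer from both yeast groups, then test the treated minus buffer difference across runs. Report sterile protein minus sterile buffer separately, as interference. Avoid using the protein-only wells as the treated blank, because protein may retain more dye without cells than with them, and subtracting that reading can create false inhibition. Whether this happens with yeast is uncertain, so plot all four raw groups. If sterile protein wells clearly outstain treated cultures, they cannot represent the background there. A lower reading still does not prove the backgrounds equal.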